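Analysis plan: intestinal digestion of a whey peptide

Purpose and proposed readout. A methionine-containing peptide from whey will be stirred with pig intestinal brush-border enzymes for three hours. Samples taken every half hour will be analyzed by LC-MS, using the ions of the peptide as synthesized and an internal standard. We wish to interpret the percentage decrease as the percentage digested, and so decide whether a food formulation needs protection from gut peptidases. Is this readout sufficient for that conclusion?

Assessment and procedure. The readout is sufficient only if oxidation remains negligible or fragments quantitatively explain the decrease. Oxidized chains escape the original mass window without being digested. Human Elabela-32 shows this behavior in rat neprilysin incubations, although its extent in our preparation must be checked.

Full scans of the initial and final reaction samples will therefore precede ion selection. They will be searched for fragments and for full-length peptide carrying extra oxygen, which raises m/z by 16/z per atom at charge z.

If oxidation is appreciable, those ions will be acquired in every sample. The primary outcome will be S(t)/S(0), where S is the combined area of unmodified and oxidized full-length peptide divided by the internal standard area. This calculation applies regardless of the source of oxidation, given similar molar responses. Should S drift with rising oxidation in the absence of fragments, calibration with an oxidized standard will be tried first.

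Protection from peptidases will be recommended only if S decreases while digestion fragments accumulate.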